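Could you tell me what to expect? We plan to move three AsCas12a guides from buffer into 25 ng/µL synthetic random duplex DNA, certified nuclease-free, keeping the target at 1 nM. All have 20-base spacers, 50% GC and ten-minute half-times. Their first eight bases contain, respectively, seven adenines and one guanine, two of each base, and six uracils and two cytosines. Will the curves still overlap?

Probably not, though the usual fear, a contaminant chewing up the reporter, is covered by your nuclease-free stock.

You are adding new binding partners while the supply of binder stays fixed. Time spent with newcomers is lost to the intended partner, and separate measurements may not predict how much. A second drug can unexpectedly slow a transporter's export of the first, possibly by accumulating inside the cell and blocking it there.

Your enzyme pauses at sites with a PAM and a match to its seed, those first eight bases. Random DNA offers each guide equally many, so counting would wrongly predict equal delays.

In practice, purine-rich, low-GC seeds tend to be slowed least and pyrimidine-rich ones, especially uracil-rich ones, most. The reason is unproven. As rough expectations, allow fifteen minutes for your first guide, twenty to twenty-five for the second, and longer for the third. Exceptions occur, so run each in triplicate with and without background, subtract no-target controls, and keep the one with the shortest half-time in background.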